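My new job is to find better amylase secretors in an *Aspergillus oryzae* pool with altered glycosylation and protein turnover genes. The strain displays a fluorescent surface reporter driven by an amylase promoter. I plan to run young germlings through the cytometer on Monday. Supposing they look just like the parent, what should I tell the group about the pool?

I couldn't call it empty. In *Trichoderma reesei* with a cellulase reporter, similar libraries can hide hypersecretors as germlings, yet show a brighter subpopulation as protoplasts after 72 hours on cellulose. For my fungus that is only a risk, so I need to look. I'll induce on starch for about three days, digest the walls, check that fluorescence survives, and compare with a marker-matched parent. Sorting bright protoplasts isn't proven better than random picking, and brightness doesn't prove secretion. I'll keep the pool, sort any bright subpopulation, and let flask assays against that parent decide.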